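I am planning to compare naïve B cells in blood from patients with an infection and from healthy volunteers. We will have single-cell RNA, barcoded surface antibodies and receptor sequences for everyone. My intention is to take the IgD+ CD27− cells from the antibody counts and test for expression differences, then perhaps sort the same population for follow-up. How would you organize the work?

These data arise when antibody tags are counted by sequencing and each cell is named by which side of two thresholds it falls on. In human blood, about 30% of the cells called naïve this way can be classified as memory once RNA, protein and receptors are considered together. That share can vary with disease, so a difference in mixture can pass for a change within naïve cells.

Results differ between labs, and on limited evidence, fluorescence-sorted naïve cells from healthy adults look much cleaner. Nobody knows why. The markers may miss some memory cells, or sequencing may detect CD27 poorly. Looking at the same markers again cannot verify identity, so test your gate as follows.

1. Draw the conventional gates and confirm that an IgD+ CD27+ population is resolved. For the sorting panel, judge this against a fluorescence-minus-one control.
2. Examine heavy chains from the naïve fractions of a few donors per group, with memory fractions as positive controls. Record isotype and mutation count for each sequence. Isotype misses unswitched memory, and light mutation alone does not establish contamination.
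3. If memory-like sequences are common, review the staining. Then pilot non-linear gates that retain CD20-low/mid, CD24-low/mid, CD21-mid cells inside the naïve gate.
4. Measure purity and yield again. Applied computationally, these gates can remove roughly a third of the contaminants while leaving the link with disease intact. They cost cells, may exclude populations you want, and have no established benefit in fluorescence sorting.
5. If contamination is unequal between groups, measure it in every donor and test whether your findings survive adjustment for it, or confirm them in individually classified cells.

If the naïve fractions are unswitched and nearly unmutated in both groups, go ahead with your original gates. Add the others only for contamination you have demonstrated.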